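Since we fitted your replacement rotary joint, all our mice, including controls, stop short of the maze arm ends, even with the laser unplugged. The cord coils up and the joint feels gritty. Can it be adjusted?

Probably not, if the joint itself is gritty. That usually means a damaged or contaminated bearing, which calls for another replacement. A sticking joint lets the cord twist and shorten, which would explain why all the mice stop short with the laser unplugged. Pause tethered testing for now, because the torque can loosen implants.

A mounting problem can also make a joint bind, and that is adjustable, so check in this order:

1. Remove the joint, disconnect both cords and turn it slowly by hand. It should rotate smoothly with almost no resistance. If it still catches, it needs replacing. Please don't oil or open it, as that can contaminate or misalign the optics.

2. If it is smooth off the rig, remount it vertically, holding only the stationary part and tightening just enough to secure it. Make sure nothing rubs against the rotating half.

3. Reconnect the cord and turn its free end several times each way. The joint should follow before any loops form. If it turns smoothly by hand but won't follow the cord, its starting torque may be too high for mice and you need a lighter model. Replace the cord if it stays coiled when hanging free.

4. Centre the joint over the maze and carry the cord tip to every arm end at mouse height. There should be a little slack throughout, so lower the mount or use a longer cord if needed.

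If the joint fails these checks, send us the order details and a short video of it sticking, and request an exchange. Meanwhile, use a known good joint, or run short supervised sessions with a long, light cord and no joint, untwisting it between trials. Remeasure the light output after either change.

Flag all sessions since the swap, as restricted movement compromises arm times and choices in every group. Before resuming, rehabituate the mice and confirm that controls reach the arm ends again.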